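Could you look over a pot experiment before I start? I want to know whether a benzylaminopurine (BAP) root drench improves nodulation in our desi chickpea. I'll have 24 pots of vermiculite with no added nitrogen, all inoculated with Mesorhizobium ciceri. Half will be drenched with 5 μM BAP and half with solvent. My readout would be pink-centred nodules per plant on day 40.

Base your readout on stained sections. BAP gives chickpea pseudonodules that are uninfected yet develop pink centres, so your count could rise with no gain in symbiosis. The colour shows up consistently, but the evidence is purely visual, and your cultivar needs its own check.

1. Add two uninoculated groups, one drenched with BAP and one with solvent.
2. On day 40, halve structures from all groups and write down their colour.
3. Embed some in 3% agarose, cut at 100 μm and stain in 0.05% toluidine blue, pH 4.4. Expect large, dark purple cells where there is infection, and smaller, empty-looking cells in pseudonodules.
4. If sections are ambiguous or uninoculated plants look infected, culture surface-sterilised structures and put the isolates on sterile-grown chickpea, with true nodules processed in parallel. Only nodulation counts, because pseudonodules yield bacteria too. Fix any contamination and repeat.
5. For plants given both treatments, try total count × infected share of a random sample, bearing in mind that this estimate hasn't been validated.

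Call the drench an improvement only if infected nodules increase.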